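Neutralisation panels identify a sheep's pestivirus infection by finding which reference virus its serum blocks best. Animals carrying a relative of classical swine fever virus may block genotype 2 well but genotype 1 poorly, possibly through differences in surface proteins. Omit genotype 2, and they tend to be diagnosed with border disease.

Fluorescent dyes, similarly, are trusted to measure any double-stranded DNA. They appear to underestimate phage T4 DNA, probably because sugars attached to its bases hinder the dye, so an absorbance reading is needed too. In both cases, one representative has been assumed to speak for a varied family.

**Worked case**

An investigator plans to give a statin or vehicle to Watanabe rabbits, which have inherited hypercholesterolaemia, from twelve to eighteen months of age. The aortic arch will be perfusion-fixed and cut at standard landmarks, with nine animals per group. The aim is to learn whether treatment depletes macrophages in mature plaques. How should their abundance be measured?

Macrophages are also a varied family, and any method tuned to one branch will report the rest as missing. The familiar Mac-2 stain would act like the incomplete panel or the dye, with galectin-3-negative cells as the poorly detected variant. If these rabbits resemble other models, controls would be undercounted most and depletion underestimated.

Mac-2 identifies only part of the macrophage population. That part diminishes in advanced mouse plaques, and expands with statins in mice and cholesterol withdrawal in rabbits. The investigator should therefore measure the total with RAM11, used in rabbits in place of CD68, and co-stain for galectin-3 and nuclei. Counts should span the plaque in three to five sections per animal. The fraction of RAM11-positive cells bearing galectin-3 is then reported separately and compared between groups to test for the bias.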